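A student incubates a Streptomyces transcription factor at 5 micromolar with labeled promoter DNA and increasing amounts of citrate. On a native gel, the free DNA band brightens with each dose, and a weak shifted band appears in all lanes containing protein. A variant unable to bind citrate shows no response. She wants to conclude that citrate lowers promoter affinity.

Trace where the freed DNA came from before concluding anything.

**1. How is it traced?** Divide free, shifted, well and smear signals by the DNA-only lane's total. Their shortfall from one is missing material. Steady complex with shrinking well or missing signal suggests that citrate prevents precipitation.

**2. Why doesn't the variant settle it?** Release and solubilization both require citrate binding, so the variant loses either response.

**3. What would establish weaker binding?** Spin out precipitate and measure Kd in solution. Citrate must raise it clearly beyond both replicate uncertainty and a nonbinding analogue's effect.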